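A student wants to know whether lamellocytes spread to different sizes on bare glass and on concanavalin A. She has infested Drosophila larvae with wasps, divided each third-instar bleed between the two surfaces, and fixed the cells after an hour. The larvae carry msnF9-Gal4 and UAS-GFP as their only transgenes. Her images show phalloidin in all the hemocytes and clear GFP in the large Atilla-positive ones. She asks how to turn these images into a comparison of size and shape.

Begin with what produces each signal. The msnF9 enhancer becomes active as a lamellocyte differentiates, Gal4 accumulates, and GFP follows. Phalloidin binds filamentous actin independently of that sequence. GFP therefore helps identify the cell, while phalloidin supplies its outline.

A driver that starts this late is a concern in RNAi experiments. Protein already present may outlast the roughly two days of lamellocyte formation, which is a reason to use the earlier Tep4-Gal4 for knockdowns. These larvae carry no hairpin, however, so nothing has to decay. The label only needs to be visible at fixation, and it is. The usual marker driver is the right tool.

The analysis follows from how the samples were made.

1. Because a bleed contains several cell types, select cells positive for both GFP and Atilla. Avoid selecting by size, since size is the outcome.
2. Because contact hides or distorts edges, exclude cells that touch each other or the image border, using the same rule on both surfaces.
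3. Because GFP can be faint in thin margins, trace outlines in the phalloidin channel. Convert area A and perimeter P to physical units.
4. Derive a shape measure that does not depend on size. A circle has A = πr² and P = 2πr, so 4πA/P² equals one. Elongation or projections add perimeter relative to area and lower this circularity.
5. Because cells from one bleed share a history, average area and circularity for each bleed on each surface.
6. Because every bleed was divided, subtract its bare-glass average from its concanavalin A average. Report the mean difference with a 95% confidence interval, mean ± t × s/√n, where s is the standard deviation of the differences, n is the number of bleeds, and t has n − 1 degrees of freedom.

Her existing images will answer the question for the cells that stayed attached.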